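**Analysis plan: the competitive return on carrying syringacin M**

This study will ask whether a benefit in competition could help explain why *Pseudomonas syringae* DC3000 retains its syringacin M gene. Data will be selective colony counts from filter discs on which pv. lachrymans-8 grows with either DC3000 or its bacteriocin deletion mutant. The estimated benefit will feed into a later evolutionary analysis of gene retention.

**Primary condition.** We will estimate the benefit after drying and regrowth. In this pair, undried discs show no bacteriocin-dependent suppression, and mitomycin C or UV-B can also miss it. Relying on those conditions could make a useful gene look worthless.

**Cultures.** Each independent replicate will include both 1:1 mixtures at OD600 0.01. We will apply 5 µL to 6 mm discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, then incubate for 16 hours at 28°C.

**Treatment.** Discs will be removed from the agar and sealed in a container with saturated MgCl₂, at 32.5% relative humidity and room temperature, for four hours. A producer loss of around 100-fold is expected and will not justify exclusion. Controls of both mixtures will remain undried. All discs will then move to fresh overlaid plates, and both strains will be counted 48 hours after spotting.

**Quality check.** Producer and mutant must recover to similar levels. Otherwise, a difference in target counts could reflect unequal numbers of competitors.

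**Estimate.** Within each replicate and treatment, we will calculate:

D = log₁₀(target CFU with mutant) − log₁₀(target CFU with producer).

We will report mean D with a 95% confidence interval. Positive values indicate suppression, which should be partial. Comparing within treatments keeps direct killing by drying from being credited to the gene.

**Scope.** A larger D after drying will show that the treatment helps reveal competition, but will not identify a mechanism. Protein release is the leading explanation, with concentration of the protein and greater target vulnerability still possible. The estimate will not be extended to other competitors or attached leaves.

**Decision rule.** Dried and undried estimates will enter the evolutionary analysis separately. If D is clearly positive after drying and regrowth, we will treat the gene as conditionally beneficial, even if the undried value is zero.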